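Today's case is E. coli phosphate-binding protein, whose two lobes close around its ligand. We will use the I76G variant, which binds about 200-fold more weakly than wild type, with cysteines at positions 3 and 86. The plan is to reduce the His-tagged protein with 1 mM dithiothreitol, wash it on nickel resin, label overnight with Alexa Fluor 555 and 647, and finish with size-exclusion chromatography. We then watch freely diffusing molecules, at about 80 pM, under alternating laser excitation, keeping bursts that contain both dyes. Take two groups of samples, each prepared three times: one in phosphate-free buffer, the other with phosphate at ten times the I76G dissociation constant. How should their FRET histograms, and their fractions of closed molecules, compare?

Your readout responds to the distance between the dyes, so it reports phosphate binding through lobe closure. Alternating excitation removes molecules with only one kind of dye, which could otherwise mimic a low-FRET state. If phosphate caused no closure, the two histograms should overlap.

One thing that could hide the change is stray phosphate closing the supposedly empty protein. Wild type binds at roughly 0.1 µM and is vulnerable to this, but I76G should have a dissociation constant of roughly 20 µM. Even 1 µM contamination would occupy only about 5% of it. Any phosphate carried through purification should dissociate during washing, size exclusion and dilution, and 80 pM protein cannot deplete what you add.

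The cysteines and dyes could also alter affinity or closure. However, positions 3 and 86 are not phosphate-binding residues, and you have a useful concentration margin. Ten times the dissociation constant gives 91% occupancy. Twofold weaker binding would still give 83%, and threefold weaker would give 77%. It would take a tenfold loss to bring you down to half, which is unlikely for labels away from the binding site. A titration of the labelled protein would give the exact value if you need it.

You should therefore see one dominant open population without phosphate, with a closed fraction near zero or a few percent. With phosphate, most molecules should move to a distinct closed population, roughly 85–90% of the total, leaving a small open shoulder. I expect that shift to be towards higher FRET as the lobes approach, although its direction and size depend on the dye positions and can be checked against the open and closed structures. If exchange is faster than the roughly millisecond transit, you will see one shifted peak instead of resolved populations. All three preparations should show the same pattern.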